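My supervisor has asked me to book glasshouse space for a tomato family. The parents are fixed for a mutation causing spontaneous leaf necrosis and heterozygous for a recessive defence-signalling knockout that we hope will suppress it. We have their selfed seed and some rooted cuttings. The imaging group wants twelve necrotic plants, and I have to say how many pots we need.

I cannot assume three quarters will be necrotic. Normally recessive sid2 suppresses Arabidopsis atips1 lesions with one copy, leaving only a quarter lesioned after selfing. Tomato may differ, so I will first induce our heterozygous cuttings beside matched cuttings of the necrotic single mutant. If only the controls develop necrosis, I should suspect dominance.

Meanwhile, I will plan on a necrotic fraction of p = 0.25. Requiring Np − 2√(Np(1−p)) ≥ 12 gives about 80 plants. Clean ones will need genotyping, since two thirds could be heterozygous.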